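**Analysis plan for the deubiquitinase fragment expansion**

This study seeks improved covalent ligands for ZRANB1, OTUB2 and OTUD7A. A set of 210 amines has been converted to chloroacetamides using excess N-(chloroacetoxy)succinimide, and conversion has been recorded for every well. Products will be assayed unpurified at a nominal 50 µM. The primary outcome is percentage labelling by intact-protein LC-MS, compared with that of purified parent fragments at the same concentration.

Quenching will be decided per protein, because routine hydroxylamine addition can eliminate one target's signal while leaving a homologue measurable. Beforehand, absolute signal and adducts will be compared under full assay conditions with DMSO, hydroxylamine, and quenched and unquenched amine-free reactions.

Proteins losing signal will be screened unquenched if their unquenched blank remains predominantly unmodified. Otherwise, ester will be reduced or products purified. Reagent-only wells will define the +76 Da background, and compounds giving multiple additions will be excluded. Rankings will stay within each protein and condition, and every hit will require confirmation after purification.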